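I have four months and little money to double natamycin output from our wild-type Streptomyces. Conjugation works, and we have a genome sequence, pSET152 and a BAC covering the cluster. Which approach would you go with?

I'd overexpress the cluster's PAS-LuxR activator, pimM or its equivalent, from pSET152. It's cheap, and extra copies have given roughly 1.5 to over twofold gains in natamycin producers.

Build native-promoter and ermE* versions, remembering that pSET152 supplies no Streptomyces expression promoter. Compare six to ten verified exconjugants of each against empty-vector controls, then retest the best in triplicate. Allow eight to ten weeks, and test glucose feeding and aeration meanwhile.

The BAC is your fallback if pimM falls short. A second cluster can help, but the BAC needs transfer and integration functions, and combining it with pSET152 calls for a different attachment site and marker.

Extract whole broth with methanol, protected from light, and assay by HPLC at 303 nm. Natamycin is poorly water-soluble, so measuring supernatant alone could hide your improvement.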